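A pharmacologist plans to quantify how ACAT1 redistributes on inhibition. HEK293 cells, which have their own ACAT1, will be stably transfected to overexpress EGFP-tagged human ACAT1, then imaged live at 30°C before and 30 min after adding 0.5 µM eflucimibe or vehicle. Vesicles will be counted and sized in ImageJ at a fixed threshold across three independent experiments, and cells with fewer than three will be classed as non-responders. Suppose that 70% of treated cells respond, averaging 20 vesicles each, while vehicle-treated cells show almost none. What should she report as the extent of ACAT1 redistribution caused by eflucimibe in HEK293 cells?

Let's sketch what is being counted: bright spots of tagged ACAT1, made on top of the cells' own invisible enzyme. The vehicle and pretreatment images show that eflucimibe triggers those spots. They don't tell us whether a normal amount of ACAT1 would behave the same way.

How much could abundance matter? If inhibited enzyme clusters or buds from the ER, then more enzyme supplies more material and favors self-association. Overexpression can easily be severalfold or greater, so we should expect it to affect vesicle number and size. Stable expression doesn't remove that excess, and vehicle cannot control for something that appears only when drug and excess protein are combined.

Our measurement adds to this dependence. At a fixed threshold, brighter vesicles look larger and more of them get counted. A dim cell could redistribute the same fraction of its enzyme yet fall below three spots and become a non-responder. Both headline numbers could therefore shift substantially in another clone.

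She should report that, in this overexpressing line, 0.5 µM eflucimibe for 30 minutes at 30°C produced EGFP-ACAT1 vesicles in 70% of cells, averaging 20 per responder, against almost none with vehicle. We cannot call that the extent of native ACAT1 redistribution in HEK293 cells, which is probably less pronounced. To measure that, she should immunostain untransfected cells or tag the endogenous gene, quantify the fraction of signal in vesicles, and check how her present counts vary with each cell's pretreatment brightness.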